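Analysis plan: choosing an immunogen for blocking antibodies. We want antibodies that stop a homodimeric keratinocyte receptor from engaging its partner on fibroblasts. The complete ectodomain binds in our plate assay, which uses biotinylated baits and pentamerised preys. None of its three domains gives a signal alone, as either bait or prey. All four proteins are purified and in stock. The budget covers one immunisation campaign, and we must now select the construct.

The natural first move is to order a forced dimer or a multi-domain immunogen, assuming that no single domain holds the site. However, a domain cut from a homodimer can fail in both plate orientations and still bind with near-intact affinity by surface plasmon resonance (SPR). We will therefore run all three domains by SPR before choosing.

1. We will capture about 150 response units of tag-only reference on a streptavidin chip, with molar equivalents of each domain and the ectodomain.
2. We will inject freshly gel-filtered, monomeric partner at roughly 0.1 to 10 times the intact KD.
3. We will fit reference-subtracted plateaus to R = Rmax × C / (KD + C), where C is partner concentration, and repeat with independent preparations.

A domain showing specific, saturable binding with near-intact affinity holds the main site and becomes our immunogen. If none binds, even at higher density, we will check folding and oligomeric state before trying adjacent pairs and forced dimers. Evidence for these false negatives comes from one receptor, so recovery is not assured.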